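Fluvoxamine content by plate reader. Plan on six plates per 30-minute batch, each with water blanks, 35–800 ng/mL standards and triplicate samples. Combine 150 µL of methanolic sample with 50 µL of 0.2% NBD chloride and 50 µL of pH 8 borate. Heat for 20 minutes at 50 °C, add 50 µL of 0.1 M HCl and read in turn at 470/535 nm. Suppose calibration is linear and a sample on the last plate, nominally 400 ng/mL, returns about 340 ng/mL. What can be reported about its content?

I first ask whether fluvoxamine suits this chemistry. NBD chloride labelling was developed for amines and relies on an accessible primary or secondary amine forming a fluorescent adduct. Fluvoxamine has a primary aliphatic amine, so it qualifies. The acid then stops the reaction and suppresses fluorescence from hydrolysed reagent.

Could the adduct fade while the last plate waits? To turn 400 into 340, the sample would have to lose 15% more signal than its standards. NBD alkylamines should be reasonably stable over half an hour, and each plate carries its own standards, so any shared decay cancels. Only the short interval between reading wells matters, which is far too little.

Methanol evaporation at 50 °C could also alter the signal, but standards in the same solvent share that loss. The water blanks are an imperfect solvent match, though the fitted calibration intercept absorbs a constant background difference.

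I would report about 340 ng/mL fluvoxamine in the sample solution, or 85% of nominal, calculated from that plate's standards and accompanied by the triplicate spread. The value is well within the calibrated range, and being on the last plate gives me no reason to correct or discard it.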